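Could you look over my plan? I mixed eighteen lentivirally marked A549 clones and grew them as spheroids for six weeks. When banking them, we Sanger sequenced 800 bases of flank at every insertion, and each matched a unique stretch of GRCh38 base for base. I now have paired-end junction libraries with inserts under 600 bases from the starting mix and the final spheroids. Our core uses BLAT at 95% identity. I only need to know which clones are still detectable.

The core's pipeline is suitable, so go ahead. A whole-read identity cutoff loses a clone when its flank disagrees with the reference, because nearly all its reads then fail together. Your Sanger sequences cover the whole region these inserts can reach and match exactly. Ordinary sequencing errors will cost you scattered reads, but will not remove a whole site.

Trim the vector and linker, then run BLAT at 95%. Keep uniquely placed pairs that start at the vector junction, and assign them to your eighteen clones, allowing about seven bases around each known coordinate.

Confirm that all eighteen appear in the starting mix. For the spheroids, call a clone detected when several distinct fragments support it above the background in any negative controls. Report the others as undetected at this DNA input and sequencing depth, since very rare survivors can escape sampling.

You do not need new libraries with molecular tags. Running out of shear lengths understates a large clone's share, but that clone remains plainly detectable.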